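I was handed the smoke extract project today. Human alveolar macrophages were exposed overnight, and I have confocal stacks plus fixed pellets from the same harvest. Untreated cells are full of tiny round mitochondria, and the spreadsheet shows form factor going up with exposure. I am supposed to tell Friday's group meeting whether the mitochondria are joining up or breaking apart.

My controls already sit near the floor of perimeter²/(4π × area). Stretching would lift that number, but so would pinching off buds, so the spreadsheet cannot give me the direction.

I need to know whether the mitochondria shrank. I'll send the pellets for electron microscopy and measure the longest span of roughly 100–150 profiles per group, across donors. If the distribution shifts downward, I'll write "consistent with fragmentation." If it shifts upward and I see unbroken tubules, I'll favor elongation. On Friday, I'll say only that they became less round.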